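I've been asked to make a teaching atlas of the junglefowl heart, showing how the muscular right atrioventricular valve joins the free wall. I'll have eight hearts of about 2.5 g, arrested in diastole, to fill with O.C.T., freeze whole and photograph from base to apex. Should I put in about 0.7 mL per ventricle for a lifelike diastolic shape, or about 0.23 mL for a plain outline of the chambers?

The lifelike shape appeals to me, but I would be judging it on the bench and photographing it frozen. Between those moments, an aqueous filling grows and its covering turns rigid. A comfortable fit at room temperature can become a bursting load, so looking sound after injection proves little.

In these hearts it is the right ventricular wall that gives way, probably through that mismatch, and even one stroke volume can do it. Stroke volume in mL is predicted by 0.175 × M^1.05, with M the heart mass in grams, which makes 0.46 mL for mine. The larger option is half as much again. I could lose the very wall whose attachment I am meant to illustrate.

So I'll take 0.23 mL, half the predicted stroke volume, which is known from practice to outline the chambers while sparing the wall. The captions can explain that the cavities aren't at their living size. I'll cut two hearts first and look for splits and escaped medium. If they are clean, I'll weigh each remaining heart, give it its own half volume, and withdraw any surplus before freezing.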